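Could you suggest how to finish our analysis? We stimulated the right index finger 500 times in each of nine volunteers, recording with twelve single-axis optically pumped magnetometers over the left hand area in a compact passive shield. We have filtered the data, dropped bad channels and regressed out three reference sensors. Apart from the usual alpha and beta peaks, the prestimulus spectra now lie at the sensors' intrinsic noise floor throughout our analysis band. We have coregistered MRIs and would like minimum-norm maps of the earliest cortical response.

Take the regressed data straight into your usual source analysis, with the lead field unchanged.

Arrays like yours often need homogeneous field correction, because strong, nearly uniform interference can survive reference regression. Removing it can then be worth losing about half the sensor amplitude. Your baseline, however, is already at the sensors' own noise floor, so there is no appreciable interference left to remove. The correction would cost you brain signal and three spatial dimensions for little return.

Epoch around the finger pulses, reject trials with artefacts and average the rest. Estimate the noise covariance from the prestimulus data, whiten, and compute the minimum-norm solution. Reference regression does not ordinarily reduce spatial rank, so use the number of good scalp channels.

Report the signal-to-noise ratio at the sensors and the source as |peak mean − baseline mean| / baseline standard deviation. Expect the maximum near the left central sulcus. Plot the norm of each location's lead field beside your map, and be wary of peaks in poorly sensed cortex at the margin of the array.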